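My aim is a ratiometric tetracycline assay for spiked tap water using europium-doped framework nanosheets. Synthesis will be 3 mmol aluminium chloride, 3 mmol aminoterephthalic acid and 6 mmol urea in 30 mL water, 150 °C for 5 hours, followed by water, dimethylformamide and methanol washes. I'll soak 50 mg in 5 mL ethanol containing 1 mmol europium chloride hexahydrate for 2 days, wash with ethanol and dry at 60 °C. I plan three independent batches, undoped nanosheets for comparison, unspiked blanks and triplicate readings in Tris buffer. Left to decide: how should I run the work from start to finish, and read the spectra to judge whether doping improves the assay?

Picturing myself as a nanosheet, I spend two days in 0.2 M europium chloride in ethanol. Would I come apart? My aluminium–carboxylate chains formed in water at 150 °C, and the larger europium ion is poorly suited to replacing aluminium. It should attach at accessible surface groups, leaving my structure intact through washing and drying. Alkaline buffer is harsher over long periods, but a few minutes should do little harm.

Back at the bench, I would run the synthesis as planned, keep undoped material from each batch, and confirm structure and loading by powder diffraction and elemental analysis. I would disperse both materials freshly at equal concentrations, fix the Tris at about pH 9, and choose one reading time from a short time course. Standards spanning roughly 0–60 µM would be made in the tap water, with separate spikes for recovery.

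Exciting near 340 nm, I would record 400–650 nm. I expect tetracycline to dim the linker emission near 430 nm in both materials, but raise a sharp 616 nm europium band only in the doped one. I would compare the doped 616/430 ratio with undoped quenching, judging doping an improvement if it lowers the detection limit (three blank standard deviations divided by slope) with equal or better recovery and precision across batches.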